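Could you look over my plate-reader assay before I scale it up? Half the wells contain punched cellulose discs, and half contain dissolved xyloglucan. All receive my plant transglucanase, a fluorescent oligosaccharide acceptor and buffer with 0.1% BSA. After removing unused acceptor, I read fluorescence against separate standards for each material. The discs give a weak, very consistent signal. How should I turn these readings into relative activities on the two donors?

Hold off on the ratio, because calibration cannot correct for enzyme stuck to discs, which probably suppresses activity at 0.1% BSA. Run both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% BSA, keeping liquid per disc constant. Around 3% may lift the discs alone, though your enzyme could differ.

On a parallel humidified plate, omit acceptor, incubate overnight, elute for six hours and assay on xyloglucan. Divide by matched disc-free controls. Recovery that increases with BSA supports sticking. Compare donors at the lowest concentration giving near-maximal disc activity, and report it.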